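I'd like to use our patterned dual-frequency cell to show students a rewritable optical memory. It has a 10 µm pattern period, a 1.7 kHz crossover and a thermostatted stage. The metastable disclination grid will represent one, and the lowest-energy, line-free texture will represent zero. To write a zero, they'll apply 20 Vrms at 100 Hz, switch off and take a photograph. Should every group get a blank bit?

A warm classroom might seem the main threat, but your stage holds the temperature steady.

Look instead at the assumption that overriding a stored state also deletes it. When two states have a barrier between them, the earlier one can recover on release, probably from remnants that the override never removed.

Here the field lifts the director and makes the bit look erased, but the photograph comes afterwards. Some groups may find islands of grid and decide that they wired something wrongly. How many is unknown, and even 20 Vrms is no guarantee.

Because low frequency alone lets the grid partly return, give the erase command two stages. First have the generator glide from 5 kHz to 1 kHz at 8 Vrms, over tens of seconds. Students should see vigorous director fluctuations near the crossover, which tear up the lines. Then have it dwell at 1 kHz until the view is mostly dark and line-free before switching off. Have them photograph the relaxed bit without polarizers too, counting a few domain boundaries as a zero and any periodic patch as a failed erase.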